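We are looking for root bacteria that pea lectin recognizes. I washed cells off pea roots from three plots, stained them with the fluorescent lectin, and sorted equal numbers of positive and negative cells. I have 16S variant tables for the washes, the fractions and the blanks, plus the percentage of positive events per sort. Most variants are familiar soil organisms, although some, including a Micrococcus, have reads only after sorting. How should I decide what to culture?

Build two shortlists. For variants detected in all three washes and above 0.1% in at least two, calculate f × p / u per plot and rank the means. Here f is the proportion of positive events, p is relative abundance in the positive fraction, and u is relative abundance in the wash.

Stopping there would discard rare cells that became detectable because the lectin picked them out. Your second shortlist should therefore hold variants undetected in the washes but present in positive fractions, ideally from every plot. Give them no score, because any denominator would be your invention. Move down those that are similarly abundant in blanks or negative fractions, since reagent DNA also recurs.

If the Micrococcus passes these checks, culture it. It might have come from someone's hands, but that tells you nothing about whether pea lectin binds it.

Test pure cultures from both shortlists by flow cytometry, at the sorting concentration and across a titration, with unstained controls. Accept only staining that mannose inhibits. Before calling a second-list binder a root resident, seek it in the original wash by targeted qPCR.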